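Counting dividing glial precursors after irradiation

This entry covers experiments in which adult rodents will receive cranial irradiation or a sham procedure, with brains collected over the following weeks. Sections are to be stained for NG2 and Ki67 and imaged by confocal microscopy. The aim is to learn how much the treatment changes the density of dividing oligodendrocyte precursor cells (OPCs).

1. Add Iba1 to the panel for a few treated and age-matched sham brains. In adult male rats, dividing microglia can label for NG2, and most stay branched, so shape will not separate them from OPCs. In other animals, treat this as a possibility to check.
2. Run single-stain controls and omit the NG2 primary from one section, to reveal bleed-through and background.
3. In each group, measure c, the Iba1+ fraction of NG2+/Ki67+ cells. Use 0.5 µm confocal steps and require Iba1+ cytoplasm around the nucleus, so that passing processes are not scored.
4. Compare the groups. Dividing microglia rise about eightfold in young adult rats a week after 10 Gy, which could exaggerate the OPC response. Corrected fold change equals pooled fold change × (1 − c_treated)/(1 − c_sham), so inflation requires a higher c after treatment.
5. If c is negligible in both groups, keep the pooled counts. If it is appreciable in either, try counting only Iba1− cells, test on extra sections that retained cells express PDGFRα and excluded cells do not, and report both populations.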